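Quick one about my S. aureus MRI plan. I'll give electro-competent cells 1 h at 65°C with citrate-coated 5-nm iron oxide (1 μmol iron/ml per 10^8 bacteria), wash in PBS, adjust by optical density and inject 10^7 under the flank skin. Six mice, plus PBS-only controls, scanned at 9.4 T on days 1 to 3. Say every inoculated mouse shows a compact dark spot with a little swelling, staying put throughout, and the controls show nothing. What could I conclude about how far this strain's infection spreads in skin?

I first need to know what would be in the syringe, and the hour at 65°C worries me. That is harsher than ordinary batch pasteurisation, and S. aureus forms no spores. At this temperature I'd expect a tenfold loss of viability every minute or so, as a rough estimate. To leave a meaningful infection, a sizeable fraction of the 10^7 cells would have to survive, whereas I'd expect essentially none. Neither electro-competence nor an iron oxide coat would protect them. Those treatments might subtly alter the behaviour of live cells, but that hardly matters once the cells are dead.

Nothing later in the plan would reveal the loss. Heat-killed staphylococci keep their walls, so they still carry particles, pellet during washing and give a normal-looking optical density. Under the skin, their iron would produce a dark spot, while their lipoproteins and peptidoglycan would draw in neutrophils and cause mild swelling. PBS contains neither iron nor bacterial material, so blank controls can't distinguish this from an infection.

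I also wonder whether the spot would follow live bacteria. The coating is diluted with each division, so spreading descendants could become invisible while iron remained at the injection site. Over three days of growth, that could substantially understate spread.

So I'd conclude nothing about how far this strain spreads. The likeliest reading is a stationary deposit of dead, iron-labelled bacteria with sterile inflammation. I'd label at 37°C or below, confirm that the particles still bind, and plate the suspension before and after labelling so that the dose is set in colony-forming units. I'd then include live unlabelled and heat-killed labelled groups, and compare the MRI boundary with cultures and Gram-stained sections taken at increasing distances from the injection site.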